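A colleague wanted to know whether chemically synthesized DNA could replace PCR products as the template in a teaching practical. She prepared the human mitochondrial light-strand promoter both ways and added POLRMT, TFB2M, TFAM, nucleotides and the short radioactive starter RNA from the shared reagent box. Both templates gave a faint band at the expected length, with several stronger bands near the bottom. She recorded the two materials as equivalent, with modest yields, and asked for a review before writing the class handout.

Bands like these arise when a labeled primer is extended briefly without reaching the end of the template. Some short products are normal, but she should check which primer was in the box. The transcript starts with three identical bases, and a dinucleotide slips there. It can also add the +4 nucleotide prematurely, probably by misaligning, and become a dead-end trimer. Her yields may therefore say more about the primer than about either DNA.

The right reagent is the RNA trinucleotide spanning +1 to +3, carrying a labeled 5′ phosphate. It is used efficiently and specifically even though its bases are all alike. Moving to +2 through +4 to gain an anchor merely supplies the dead-end trimer, which primes badly. This ranking is qualitative, and longer primers are unvalidated, so she should keep her original reagent alongside as she repeats the work:

1. Give the primer only the repeated nucleotide, where a ladder would reveal slippage. In another tube, give it only the +4 nucleotide, which should efficiently add one base.
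2. Supply all four unlabeled NTPs and verify full length by denaturing PAGE, since a single addition does not prove productive initiation.
3. Begin with about 100 nM template, retaining about 50 bp upstream, and 1 µM each of POLRMT and TFB2M. Raise primer until yield stops rising, keeping it in excess over product.
4. Vary TFAM around a few hundred nanomolar, because too much inhibits.
5. Take samples while product accumulates linearly, usually at 5–15 minutes.
6. Stop the gel before free primer runs off. Calculate run-off concentration as total primer concentration × run-off counts ÷ total lane counts. Unprimed RNA goes uncounted.
7. Divide by template concentration. An activated light-strand promoter should give roughly 5–10 transcripts per template.

She can then judge whether the two materials perform alike.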